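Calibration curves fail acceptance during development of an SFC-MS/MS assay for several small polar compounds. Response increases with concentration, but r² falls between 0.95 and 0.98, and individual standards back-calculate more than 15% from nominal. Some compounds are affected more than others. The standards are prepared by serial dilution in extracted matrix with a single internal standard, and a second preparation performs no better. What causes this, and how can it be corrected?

The likeliest cause is a single internal standard that does not track all the analytes. In SFC, compounds elute into different proportions of CO2, modifier and matrix, so their ionisation varies independently, and dividing by an unrelated signal can add error. The failed second preparation makes a one-off pipetting mistake unlikely.

To separate the possibilities, inject one middle standard six times, compare the RSDs of raw areas and area ratios, and plot the calibration residuals against concentration.

- If ratios scatter as much as raw areas or more, the internal standard is noisy or unsuitable. If it elutes early, first check the spray as below. Otherwise, use an isotope-labelled analogue for each analyte, starting with the worst, or failing that a closely eluting analogue.
- If raw areas scatter or peaks are jagged, especially early ones, suspect unstable spray. It can pulse in CO2-rich mobile phase despite make-up flow and steady retention times, and an early internal standard passes that noise to every ratio. Try starting a few points below the modifier level the first analyte needs (about 10% if it needs 14%). The benefit depends on the system, so repeat the six injections, checking that early peaks stay resolved and the internal standard clears the solvent front. If scatter persists, try methanol make-up at 0.2 to 0.5 mL/min with 2 to 5% water and about 5 mM ammonium formate, and check back pressure stability. Also confirm that dwell times allow 12 to 15 points per peak.
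- If replicates agree but the curve flattens at the top, the source or detector is saturating. Inject less, narrow the range or, for detector saturation, use a weaker transition.
- If errors concentrate at the bottom, apply 1/x or 1/x² weighting. Check the matrix blank for endogenous analyte and a solvent blank for carryover. Endogenous background calls for a surrogate matrix or standard addition.
- If solvent standards pass but matrix standards fail, suspect suppression, often from salt clusters in SFC. Dilute the extract, improve the clean-up or shift retention.

For the next attempt, prepare each level independently with the same matrix and solvent content, inject 1 to 2 µL in an acetonitrile-rich diluent, and run duplicates in mixed order so that drift cannot mimic curvature. Judge the curve by back-calculation, requiring at least 75% of standards within 15% (20% at the lowest level). A quadratic fit is a reasonable fallback for mild, reproducible curvature, but cannot correct scatter.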